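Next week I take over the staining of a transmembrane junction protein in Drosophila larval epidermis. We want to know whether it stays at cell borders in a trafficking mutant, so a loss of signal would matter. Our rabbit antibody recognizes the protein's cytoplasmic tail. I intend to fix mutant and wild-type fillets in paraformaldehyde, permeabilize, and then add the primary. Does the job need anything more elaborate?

Epidermis and a possible negative make me think of Basigin. With the rat antibody to that protein, fixed-first fillets can look blank in the epidermis while neurons stain, and adding the primary before fixation brings out the border pattern. For another antibody, I'd consider comparing the two orders if an important negative involved an extracellular epitope.

Our epitope is on the cytoplasmic tail, though. An antibody bathing intact, living cells can't reach it. A live incubation would miss the protein whether or not it was at the border, so that comparison would tell me nothing. Fixing and permeabilizing first is the right order.

What I do need is ordinary care with controls. Wild-type epidermis is my positive control, since those are the cells I'm asking about. I'll process it alongside the mutant, include a no-primary fillet, and image everything at the same settings. I'll fix in 4% paraformaldehyde for 18 minutes at room temperature and carry on with the protocol as written.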